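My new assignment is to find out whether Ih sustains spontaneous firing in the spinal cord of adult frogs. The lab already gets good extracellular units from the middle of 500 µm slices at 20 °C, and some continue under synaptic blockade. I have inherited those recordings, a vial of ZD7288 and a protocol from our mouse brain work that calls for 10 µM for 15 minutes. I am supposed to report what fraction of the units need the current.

Before copying that protocol, I need to know when the drug has actually removed Ih. Our mouse slices are thin and warm. Thick adult spinal slices at room temperature can need 70–90 minutes at this concentration, probably partly because penetration is slow. At 15 minutes I could be calling half-blocked cells resistant, and a flat firing rate wouldn't warn me.

I'll pencil in 90 minutes, with spikes counted in the last five. That estimate is thinly supported and may not transfer to frogs, so I'll check it by voltage clamp at my own depth, temperature and flow. I'll repeat 1.5-second steps from −60 to −130 mV, measure steady-state minus instantaneous current, and graph 1 − I(t)/I(baseline). The time when that levels off near one becomes my exposure.

Synaptic blockers will stay in throughout, and I'll call a unit inhibited at 20% of its control rate or less. Such long runs need matching vehicle recordings and waveform checks. Even then, silencing is only supportive, since prolonged ZD7288 has other targets.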